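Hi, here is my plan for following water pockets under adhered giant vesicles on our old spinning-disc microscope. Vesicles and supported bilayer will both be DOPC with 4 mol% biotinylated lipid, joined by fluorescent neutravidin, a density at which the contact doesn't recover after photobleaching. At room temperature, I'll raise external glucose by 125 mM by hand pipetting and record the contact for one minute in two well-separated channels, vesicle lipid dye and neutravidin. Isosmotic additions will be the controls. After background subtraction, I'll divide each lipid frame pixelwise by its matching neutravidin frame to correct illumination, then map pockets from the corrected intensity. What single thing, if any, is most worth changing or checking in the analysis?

Your division corrects illumination only if the neutravidin image reflects the illumination and is otherwise unaffected by pocket formation. Several things could disturb the ratio. Bleed-through should be small with well-separated channels. Pipetting disturbances and unequal bleaching will also appear in your isosmotic controls, and 125 mM glucose changes the refractive index by only about 0.003, too little to matter much at the coverslip.

The harder problem is what a pocket does to the neutravidin beneath it. The lack of recovery after photobleaching shows that the linkers do not exchange by diffusion in a resting contact. It does not show that they stay put when water forces the membranes apart. A biotin–neutravidin bridge spans only a few nanometres, so a visible pocket must push the bridges aside, break them, pull out their lipid anchors or open where they were already sparse. Since the anchors sit in fluid DOPC, displacement is quite plausible, leaving a dim patch and perhaps a bright rim. Neutravidin carried upward with the vesicle membrane would also change in intensity.

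Your denominator is therefore likely to change exactly where and when the pockets form. If both channels dim, division could erase a real pocket. If neutravidin dims more, the pocket could turn into a noisy bright spot, while a crowded rim would look falsely dark. The isosmotic controls cannot expose this because they should form no pockets, and even a completely stationary but patchy neutravidin layer would print its pattern onto your lipid map.

The risk of distorting the pockets is high enough that I would drop the framewise neutravidin division. Instead, divide the background-subtracted lipid frames by one fixed, normalised flat-field image, averaged from a uniform supported bilayer with the same dye and optical settings. Map the pockets from that corrected lipid signal, and keep neutravidin as a separate readout of what the linkers do.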